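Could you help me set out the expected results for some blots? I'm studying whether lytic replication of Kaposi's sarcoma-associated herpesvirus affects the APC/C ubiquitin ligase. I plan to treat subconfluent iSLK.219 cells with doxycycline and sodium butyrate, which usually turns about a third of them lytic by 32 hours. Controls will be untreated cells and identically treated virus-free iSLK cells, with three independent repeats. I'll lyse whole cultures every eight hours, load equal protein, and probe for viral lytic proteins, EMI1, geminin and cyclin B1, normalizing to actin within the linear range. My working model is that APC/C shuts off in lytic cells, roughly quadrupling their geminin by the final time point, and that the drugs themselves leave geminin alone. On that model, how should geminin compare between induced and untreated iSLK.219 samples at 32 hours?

A whole-culture lysate reports an average over lytic and latent cells, weighted by the protein each contributes. If untreated geminin is set at 1, the two thirds that remain latent contribute about 0.67, and the lytic third, at four times baseline, contributes about 1.33. The total is about 2.

The first concern is that the latent majority could hide the accumulation. The bulk ratio is 1 + 3f, where f is the lytic fraction, so 25% reactivation gives 1.75 and 40% gives 2.2. Against a rough blot-to-blot variation of 20%, reactivation would have to fall to around 10% before the increase became hard to see. At the usual efficiency, dilution reduces the effect but leaves it readily measurable.

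A second concern is that lytic cells might be underrepresented through detachment, or that viral host shutoff might distort the actin reference. Extensive cell loss generally comes later than 32 hours, and even losing a quarter of the lytic cells would leave a ratio near 1.8. Actin protein turns over slowly, on a scale of days, so loss of its mRNA should shift the normalization only modestly.

Butyrate can also alter cell cycle distribution, and therefore geminin. The model assumes that the drugs have no such effect, and the treated virus-free cells test that assumption directly, preferably alongside an untreated virus-free lane.

On the stated model, actin-normalized geminin should be about twofold higher in induced than in untreated iSLK.219 cultures at 32 hours, or roughly 1.7- to 2.2-fold with ordinary variation in reactivation. Viral lytic proteins should be strongly induced, while geminin in treated virus-free cells should stay near its own baseline. A doubling on the blot is the expected signature of a fourfold rise in a third of the cells.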